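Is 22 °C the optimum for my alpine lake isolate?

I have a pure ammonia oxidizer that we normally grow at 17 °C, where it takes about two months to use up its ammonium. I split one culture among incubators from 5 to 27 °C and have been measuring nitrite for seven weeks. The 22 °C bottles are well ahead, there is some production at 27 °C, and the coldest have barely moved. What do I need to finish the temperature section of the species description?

You need to find out whether it stays fast at 22 °C. A slow, cold-adapted ammonia oxidizer can initially do best at a temperature it cannot sustain, making the optimum look a few degrees too high. The upper limit can be further off.

One subculture will not settle this, because slowing can continue into the third passage. An inoculum fraction f permits log2(1/f) doublings, just 2.3 at 20%. Heat damage may build over generations, although that explanation is untested.

1. Set up triplicates from one active culture, spaced 2–3 °C apart around and above 17 °C. Use 1 mM ammonium and a 20% inoculum taken at 600–700 µM nitrite, and measure day-zero nitrite. Comparable existing bottles can serve as passage one.
2. Sample warm bottles about twice weekly and cold ones every two to four weeks.
3. Take each rate as the slope of ln(nitrite) against time during exponential growth. Record final nitrite too, since earlier, lower plateaus with increasing warmth indicate inhibition.
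4. Take 22 °C, its neighbors and a 17 °C control through at least three passages, always at the same transfer nitrite concentration and dilution.
5. Plot rate against passage number. Exclude temperatures where rate or final nitrite keeps dropping relative to the control. Add passages if unsure, and fit no temperature model while rates are changing.
6. Report the fastest stable temperature as the optimum, even if it is also the warmest stable one. List temporary activity separately.

Allow a year or more for the cold bottles. Check small nitrite gains against uninoculated medium and for evaporation, and count cells before claiming growth at either extreme.

The evidence for this decline rests on one strain, so do not simply subtract a few degrees. If your rates hold across passages, 22 °C stands.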